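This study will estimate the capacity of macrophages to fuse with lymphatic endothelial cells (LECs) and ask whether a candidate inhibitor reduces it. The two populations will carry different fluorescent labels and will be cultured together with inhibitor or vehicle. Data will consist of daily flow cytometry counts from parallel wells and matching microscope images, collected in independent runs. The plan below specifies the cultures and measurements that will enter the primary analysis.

Base the primary analysis on cultures held without serum for five days. In 10% serum, even vehicle wells yield so few hybrids that an inhibitor would have almost nothing to reduce. Such wells will serve only as negative controls.

Cells will attach overnight in serum-containing DMEM and receive three washes with calcium- and magnesium-free DPBS. Day zero begins with the addition of low-glucose DMEM and 1% low-endotoxin, fatty-acid-free bovine serum albumin, omitting serum and endothelial growth factors.

The endpoint is 100 × double-positive cells / all LEC-labeled cells on day five, gated on live singlets. Inhibitor and vehicle will be compared within each run. Monocultures combined at harvest will define background, and starved monocultures will reveal cell death. Since engulfment also produces double-positive events, images must confirm multiple intact nuclei in a cytoplasm filled with both labels.

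Support for these conditions is limited to mouse myeloid cells with one rat LEC line, so human cells or other media will require a side-by-side pilot. Findings will be reported as fusion capacity under stress.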